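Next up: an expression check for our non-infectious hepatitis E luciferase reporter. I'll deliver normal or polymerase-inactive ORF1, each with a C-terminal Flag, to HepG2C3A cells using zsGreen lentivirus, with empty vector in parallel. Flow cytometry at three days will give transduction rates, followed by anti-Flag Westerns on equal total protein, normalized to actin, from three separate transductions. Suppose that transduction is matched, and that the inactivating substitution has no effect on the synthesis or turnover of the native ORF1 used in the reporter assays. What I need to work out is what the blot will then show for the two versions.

Your blot measures the steady-state amount of tagged protein, which depends on delivery, synthesis and turnover. You have matched delivery and stipulated that the substitution leaves native synthesis and turnover alone, so a difference would have to come from something particular to this setup.

The Flag tag is one candidate. The polymerase domain lies at the C-terminal end of ORF1, so a tag there could affect its folding or activity. But both versions carry the same tag, and any general effect on stability would shift both bands together. To separate them, the tag would have to destabilize one version appreciably more than the other. That is unlikely for a short, hydrophilic peptide combined with a catalytic substitution that is otherwise neutral for stability. Even a tag that impaired polymerase activity would not in itself change the amount detected, and the denatured epitope should be equally accessible in both.

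I also considered whether active ORF1 could amplify its own message and so give a stronger band. That would require the lentiviral transcript to be a replication template, with the proper viral signals at both ends. An ORF1 expression cassette lacks the authentic viral 3′ end, so both versions should simply be translated from host-made mRNA.

You should therefore see Flag bands of about equal intensity relative to actin, at the full-length size of roughly 190 kDa, with no corresponding band in the empty-vector lane. They may be faint, because the protein is large and transfers slowly, and any smaller Flag-positive species should look similar in both lanes. That result would support the conclusion that loss of reporter signal with the mutant reflects lost polymerase activity rather than missing protein. Whether the tagged protein is itself active is a separate question, which this expression check does not need to settle.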